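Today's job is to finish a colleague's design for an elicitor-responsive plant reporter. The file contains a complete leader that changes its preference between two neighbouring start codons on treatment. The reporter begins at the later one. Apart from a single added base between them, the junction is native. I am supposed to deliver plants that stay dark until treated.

The first start still has its native context and spacing, so resting ribosomes may scan past it into my reporter despite the frameshift. I will give it a strong, adenine-rich Kozak context with a purine at −3 and also add about 15 nucleotides between the starts, keeping them out of frame. Either edit alone may leave background. I need not assume that a stronger start, or the missing native coding region, will abolish induction. With only one leader behind this approach, though, I will check mock and treated tissue by immunoblot.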